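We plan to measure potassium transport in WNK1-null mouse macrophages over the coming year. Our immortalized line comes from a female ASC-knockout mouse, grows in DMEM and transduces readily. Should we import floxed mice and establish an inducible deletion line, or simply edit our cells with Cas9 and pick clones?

Cloning asks altered cells to multiply for a long time, and costly traits can dwindle along the way, much as marker plasmids disappear from some root bacteria grown without antibiotic. That requires a disadvantage for selection to act on. For Wnk1 nulls in immortalized macrophages, it is probably pyroptosis driven by the NLRP3 inflammasome, which is why work needing that pathway uses Cre deletion without cloning.

Your cells lack ASC, the adaptor connecting NLRP3 to caspase-1, and such lines yield about one null per five clones. Go ahead and edit them. Target exon 1, sort transduced cells and screen 30–40 clones. Confirm the knockouts by sequencing and immunoblotting, and keep wild-type Wnk1 siblings as controls.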